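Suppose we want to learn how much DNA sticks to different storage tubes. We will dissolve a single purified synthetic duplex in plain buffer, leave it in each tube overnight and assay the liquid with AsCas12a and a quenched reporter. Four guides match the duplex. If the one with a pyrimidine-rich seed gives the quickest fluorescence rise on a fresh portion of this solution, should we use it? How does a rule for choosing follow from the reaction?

Begin with the source of the signal. Cas12a loads a guide, recognizes the duplex and then cuts reporter. If A(t) is the concentration of activated enzyme, fluorescence initially grows at a rate proportional to A(t) times that enzyme's cutting rate. A guide that yields active enzyme sooner, or supports faster cutting, therefore reaches half its final signal earlier.

This half-time depends on the surrounding solution. When random background DNA is present, it slows some AsCas12a guides severalfold more than others, generally those with pyrimidine-rich seeds most. We can write the working half-time as the clean half-time multiplied by a slowdown specific to each guide.

Here, however, the samples contain one purified duplex in buffer. There is no background DNA to detain the enzyme or interfere with guide loading. The slowdown is therefore one for every guide, and the clean half-time is the working half-time.

Compare the four as usual, subtracting no-target controls and finding when each trace first exceeds half its maximum. If the pyrimidine-rich guide gets there first, use it for the tube comparison.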